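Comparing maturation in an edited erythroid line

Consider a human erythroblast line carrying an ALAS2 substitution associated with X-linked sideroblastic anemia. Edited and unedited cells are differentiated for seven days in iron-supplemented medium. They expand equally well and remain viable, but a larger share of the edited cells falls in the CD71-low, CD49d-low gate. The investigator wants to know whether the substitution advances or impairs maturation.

Erythroblasts that lack heme and accumulate iron can display less CD71 and CD49d while remaining morphologically younger than controls. Because a single defect may move both markers, their agreement cannot establish stage.

The conclusion should therefore rest on a blinded differential count of May-Grünwald-Giemsa cytospins. Classify cells from proerythroblast to orthochromatic erythroblast by size and chromatin condensation, as cytoplasmic color depends on heme.

Morphology is also fallible, so test it by supplying 1 mM 5-aminolevulinic acid throughout differentiation. Follow iron with Prussian blue and a labile iron probe, in supplemented and plain medium. Recovery of heme and late forms, with loss of ring sideroblasts, supports impairment through heme deficiency.

For subsequent assays, replace marker sorting with an earlier collection of unedited cells, perhaps on day five, verified to look no more mature than the day seven mutant.

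The reversal has been documented only narrowly, its mechanism is unsettled, and no correction factor exists. Claim impairment only when the slides show it, and present conflicting flow results alongside them.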